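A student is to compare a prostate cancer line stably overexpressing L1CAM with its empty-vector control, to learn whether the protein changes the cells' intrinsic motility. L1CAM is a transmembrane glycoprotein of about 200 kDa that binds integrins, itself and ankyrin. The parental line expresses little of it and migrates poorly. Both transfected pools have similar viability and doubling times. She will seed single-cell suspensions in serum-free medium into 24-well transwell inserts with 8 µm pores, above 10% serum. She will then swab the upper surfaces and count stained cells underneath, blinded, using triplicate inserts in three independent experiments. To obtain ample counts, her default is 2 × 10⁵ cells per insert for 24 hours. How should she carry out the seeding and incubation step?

If L1CAM changes how well an individual cell moves, I expect different counts under the two sets of membranes. Could I get that difference with identical intrinsic motility? Similar viability and doubling times make survival and growth unlikely explanations, and blinding handles counting bias. But L1CAM binds itself, so the pools could behave differently simply because their cells are touching. I need to know how crowded they will be.

A standard 24-well insert has about 0.33 cm² of membrane, so 2 × 10⁵ cells gives roughly 6 × 10⁵ per cm². A rounded cell 15 to 20 µm across covers about 180 to 310 µm². That adds up to one or two complete layers before any spreading. However good the single-cell suspension is, nearly every cell will have neighbours against it once it settles, with most of the 24 hours still to go.

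The overexpressing cells could then stick together and be held above the 8 µm pores, or contact-dependent L1CAM signalling could promote their movement. The controls, with little L1CAM, would be largely spared either effect. I could therefore see a decrease, an increase or a masked difference, and replication would just reproduce it. Swabbing would also remove any clumps that might have warned me.

So I want most cells to meet a pore alone. At 1 × 10⁴ cells, they would initially cover about 5 to 10% of the membrane. My concern then is low counts from a poorly migrating line, but even 2% crossing would give 200 cells, which is enough if she counts the whole membrane. Extending the incubation would allow more division and clustering while the serum gradient fades, and shortening it would sacrifice counts, so I see no reason to change the time.

I would have her seed about 1 × 10⁴ well-dispersed cells per insert for both pools, in serum-free medium above 10% serum, incubate for 24 hours and count the entire underside. As the one precaution, she should inspect the upper surface after settling and again before swabbing, to confirm that both pools remain mostly single cells.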